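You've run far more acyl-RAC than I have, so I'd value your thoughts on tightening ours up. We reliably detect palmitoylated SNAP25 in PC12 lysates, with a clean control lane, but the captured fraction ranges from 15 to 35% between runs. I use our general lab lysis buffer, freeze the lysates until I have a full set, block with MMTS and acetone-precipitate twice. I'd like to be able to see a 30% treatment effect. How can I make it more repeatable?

I'd change the lysis and storage first, because thioesterases can stay active in mild buffers, and any DTT strips palmitate and consumes MMTS. Snap-freeze cell pellets instead, then lyse the whole set directly in 100 mM HEPES pH 7.4, 1 mM EDTA and 2.5% SDS with your usual MMTS. Shear the DNA and block at matched protein concentrations.

The next suspect is uneven recovery from acetone. Dry pellets only briefly, redissolve completely, remeasure protein, and take the input sample just before capture so that precipitation losses cancel.

For capture, make hydroxylamine fresh, use it at 0.5 M and pH 7.0 to 7.4, and fix the time and temperature. Try doubling the resin once: if recovery rises, it was limiting. Quantify against an input dilution series on the same blot, since saturated inputs inflate the captured fraction.

To locate the scatter, split one harvest into three replicates each of the old and new methods. If both remain noisy, look at precipitation and capture, and try chloroform/methanol precipitation.

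Always process treated and control samples together and compare their ratio, with flotillin as a capture control. With 15% variation between replicates, about five or six biological replicates should reveal a 30% change. SNAP25 has four palmitoylation sites and one suffices for capture, so use acyl-PEG exchange if you expect partial depalmitoylation.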